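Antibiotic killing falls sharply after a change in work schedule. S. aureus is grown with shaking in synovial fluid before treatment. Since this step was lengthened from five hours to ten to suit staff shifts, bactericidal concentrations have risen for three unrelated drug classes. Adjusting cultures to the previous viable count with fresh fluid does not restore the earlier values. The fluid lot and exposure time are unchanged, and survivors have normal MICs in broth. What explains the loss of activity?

The longer incubation has most likely produced larger, more tolerant aggregates. S. aureus binds fibrinogen and other components of synovial fluid to form biofilm-like aggregates. From about 10^5 CFU/ml, these can still be microscopic at six hours but visible by about nine. Timing varies between labs, so check yours by eye and microscope at five and ten hours. Larger aggregates probably contain more slow-growing cells, which survive many drug classes. Dilution lowers the count but leaves aggregates intact, and normal MICs argue against resistance.

Stationary phase may also contribute independently of clumping. In addition, each clump yields only one colony, so your matched cultures may contain far more cells than before.

To separate these, treat five-hour and ten-hour cultures side by side, intact or dispersed, matching inocula by dispersed counts. Try proteinase K at about 100 µg/ml for 30 minutes at 37°C, checking viability. Wash and treat all groups in the same medium, using broth to limit reclumping, and disperse again before plating. If correct matching alone restores killing, the cause was hidden inoculum. If dispersal is needed, it was aggregation. If cells also need an hour or two of regrowth, it was growth state.

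The simplest fix is to restore five hours by having one shift inoculate and the next treat. Otherwise, keep ten hours as a more tolerant model, establish new baselines and analyse the two datasets separately. Infected joints can contain microscopic aggregates or visible clumps, so time dosing by the size you want to model, and test both before generalising about a drug.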